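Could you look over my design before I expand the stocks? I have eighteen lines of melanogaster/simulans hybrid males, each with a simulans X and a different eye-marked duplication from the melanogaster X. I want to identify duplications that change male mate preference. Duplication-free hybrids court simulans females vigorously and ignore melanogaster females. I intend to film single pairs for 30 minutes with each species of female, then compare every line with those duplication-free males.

Replace the melanogaster females with F1 hybrids, and divide every line's males equally between F1 and simulans targets. A duplication can alter preference while courtship of pure melanogaster stays at zero. F1 females carry the melanogaster pheromone but are rejected less firmly, which a pilot should confirm.

Score each line as its fraction courting F1 minus its fraction courting simulans. Candidates have positive scores that pass Holm-corrected Fisher's exact tests. Judge them against the other duplication lines, because carriers may court less than half as often as your duplication-free males, whatever their preference.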